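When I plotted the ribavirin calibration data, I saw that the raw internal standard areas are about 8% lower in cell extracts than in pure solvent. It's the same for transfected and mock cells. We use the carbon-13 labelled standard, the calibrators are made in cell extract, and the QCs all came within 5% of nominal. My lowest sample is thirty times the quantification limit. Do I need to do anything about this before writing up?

No, you can go ahead and write up. An 8% drop in internal standard area is a small matrix effect, most likely ion suppression, and your method already deals with it. The carbon-13 standard coelutes with ribavirin and is affected to the same extent, so the area ratio is preserved. Your calibrators are in the same matrix as your samples, and QCs within 5% of nominal show that the quantification works.

Because the drop is the same in transfected and mock cells, it won't bias that comparison, and at thirty times the quantification limit the lost signal is immaterial. Don't apply a correction factor, as that would correct for it twice.

For the write-up, you could say: "Ribavirin was quantified using a carbon-13 labelled internal standard and calibrators prepared in cell extract. Internal standard response was approximately 8% lower in extracts than in solvent and was similar in transfected and mock cells. Quality control samples were within 5% of nominal concentrations."

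If the standard was added before extraction, call this a lower response rather than ion suppression, since it could include a little recovery loss.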